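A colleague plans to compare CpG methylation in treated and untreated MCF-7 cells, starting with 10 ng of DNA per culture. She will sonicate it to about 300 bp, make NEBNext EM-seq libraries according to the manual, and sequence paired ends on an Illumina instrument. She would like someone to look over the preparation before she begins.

Her plan is sound. The step worth a moment's thought in a low-input EM-seq preparation is denaturation, because the standard condition gives up some yield when the fragments are several kilobases long. For those libraries, about 67% formamide at 80 °C is the better choice.

Her DNA, however, will be about 300 bp long before it meets any of the enzymes. There is no long library to recover, and standard denaturation works well on inserts of this size. Having only 10 ng is not by itself a reason to change it, since the advantage of the other condition is established only for long fragments.

After oxidation and bead cleanup, she should combine 16 µL of DNA with 4 µL of formamide to make 20%, heat it at 85 °C for 10 minutes, and cool it immediately on ice. APOBEC deamination and PCR then follow as written, with the kit's control DNAs used to check conversion. She should go ahead with the same standard protocol for both groups.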